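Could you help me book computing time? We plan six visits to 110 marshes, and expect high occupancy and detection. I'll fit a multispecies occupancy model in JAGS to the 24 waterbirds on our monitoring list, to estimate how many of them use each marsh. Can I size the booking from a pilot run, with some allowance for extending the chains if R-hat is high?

Planning that way assumes that more iterations will bring the chains together, which can fail when a binary variable is held in place by many others beneath it. Surveys as thorough as yours meet this when total richness is estimated by data augmentation with a Beta(0.001, 1) inclusion prior. The indicators admitting unseen species hardly move, probably because they must wait until a species occupies no site, and R-hat for richness can stay above 1.5.

Your model, though, covers 24 named species. Membership is fixed, so there are no inclusion indicators to get stuck, and each marsh's count is simply a sum of occupancy states.

Go ahead as proposed. Time a pilot with three chains, scale it to the effective sample size you need, and book that with your usual allowance for extensions.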